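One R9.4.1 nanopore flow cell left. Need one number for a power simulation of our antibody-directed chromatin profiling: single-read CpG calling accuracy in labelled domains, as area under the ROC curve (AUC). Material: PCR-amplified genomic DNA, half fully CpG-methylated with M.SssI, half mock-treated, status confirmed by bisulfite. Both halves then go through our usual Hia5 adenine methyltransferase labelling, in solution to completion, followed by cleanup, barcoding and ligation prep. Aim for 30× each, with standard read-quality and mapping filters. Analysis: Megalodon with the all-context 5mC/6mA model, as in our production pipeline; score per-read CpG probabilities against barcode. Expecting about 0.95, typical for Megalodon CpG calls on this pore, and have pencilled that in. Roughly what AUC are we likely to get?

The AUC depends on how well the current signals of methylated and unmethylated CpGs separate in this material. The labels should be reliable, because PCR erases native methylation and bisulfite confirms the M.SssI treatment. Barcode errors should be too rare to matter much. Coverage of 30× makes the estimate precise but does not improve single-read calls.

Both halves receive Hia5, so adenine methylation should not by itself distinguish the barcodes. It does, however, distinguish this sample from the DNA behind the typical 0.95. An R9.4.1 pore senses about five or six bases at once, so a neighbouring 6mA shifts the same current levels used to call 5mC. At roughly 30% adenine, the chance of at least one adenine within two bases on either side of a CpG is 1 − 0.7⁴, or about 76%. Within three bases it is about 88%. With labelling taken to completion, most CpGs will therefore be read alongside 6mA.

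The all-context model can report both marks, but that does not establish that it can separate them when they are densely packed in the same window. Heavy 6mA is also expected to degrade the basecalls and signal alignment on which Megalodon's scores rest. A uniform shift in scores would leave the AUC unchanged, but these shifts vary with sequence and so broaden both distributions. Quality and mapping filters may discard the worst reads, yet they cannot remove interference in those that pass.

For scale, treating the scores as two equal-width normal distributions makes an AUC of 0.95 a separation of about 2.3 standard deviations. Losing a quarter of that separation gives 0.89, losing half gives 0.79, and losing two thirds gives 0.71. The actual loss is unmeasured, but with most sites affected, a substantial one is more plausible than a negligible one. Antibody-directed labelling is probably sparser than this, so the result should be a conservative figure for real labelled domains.

Choosing among those losses depends on whether this particular network still recognises 5mC when 6mA lies beside it. A neural caller can fail badly on signal unlike its training data, and because it reads a wider window than the pore senses, even CpGs without an immediately neighbouring adenine may not be spared. Nothing in the design therefore sets a floor at 0.7 or 0.8.

The arithmetic cannot say how far the accuracy actually falls. That is known only from experimental testing of this model, which tends to lose most of its CpG discrimination on heavily adenine-methylated DNA and ends up not far above chance. The evidence is narrow, and unfamiliar signal is a suggested explanation rather than a demonstrated one. Hidden Markov model callers such as Nanopolish tend to stay near 0.9 on such material, so the information is still present in the current.

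The expected AUC is roughly 0.6, and that should replace 0.95 as the conservative simulation input for the present pipeline. The flow cell can be run as planned, with the raw signal retained and the same reads also scored by Nanopolish. That comparison needs no extra sequencing and will show whether the loss belongs to the caller, in which case production CpG calling should be switched.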